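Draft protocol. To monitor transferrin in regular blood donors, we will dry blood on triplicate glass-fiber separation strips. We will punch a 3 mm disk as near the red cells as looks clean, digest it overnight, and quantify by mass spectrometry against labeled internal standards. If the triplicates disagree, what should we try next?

Comments. Instrument drift is the obvious suspect, but the internal standards correct for that. Look instead at how an operator's eye decides which part represents the whole. When that part moves between measurements, local differences pass for changes in the specimen. In growing minipigs, a skull opening gradually frames different cortex, so labeled sites covered by bone can seem to have stopped expressing.

Your punch is the opening. For unknown reasons, the first 5 mm beyond the red cells can yield nearly twice the protein per area of the remainder, where recovery falls gently. Nearer punches will read high, making good strips seem unreliable. Try this:

1. Confirm your device's profile with consecutive 5 mm sections.
2. Discard the first 5 mm, and extract one piece spanning 5 to 20 mm.
3. Where proteins shift together, multiply each response by mean total protein divided by that strip's total, keeping the raw values.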